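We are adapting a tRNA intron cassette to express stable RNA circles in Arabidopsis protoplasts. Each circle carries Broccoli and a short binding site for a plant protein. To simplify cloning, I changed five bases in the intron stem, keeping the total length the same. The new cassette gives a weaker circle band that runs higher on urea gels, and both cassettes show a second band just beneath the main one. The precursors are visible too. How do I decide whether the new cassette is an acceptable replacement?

Sequence the circle junction from both cassettes before judging the new one. The gel cannot tell you whether its product is longer, because small circles can remain partly folded in urea. A handful of substitutions can slow a correctly spliced circle, and a pair of bands can yield one junction. For now, record slower migration of unknown cause, without suggesting that the cuts moved.

1. Write out the circle each cassette should produce with the usual cuts, including your five changes.

2. Reverse transcribe RNA from both samples and amplify with divergent primers, which face away from each other on the precursor. Products spaced by one circle length support circularity, since reverse transcriptase can travel around repeatedly.

3. Sequence the products and align them to the corresponding precursor. Added exon bases or missing intron bases reveal changed boundaries. Read several clones, or recover the two RNA bands separately, because a bulk trace can hide a minor product. If the junctions match, report that no splice-site change was detected. Conformation or base modification would be the leading explanations, although this test proves neither.

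4. Measure efficiency in each lane as circle signal / (circle signal + precursor signal), using independent protoplast preparations. Compare both species with a loading control as well, since a precursor that decays quickly makes the fraction look better than it is.

5. Transcribe both precursors in vitro and run them on a gel. Stain with the Broccoli dye, then with a total RNA stain, and divide the first signal by the second. A lower ratio for the new cassette suggests aptamer misfolding, which would confound your efficiency estimate.

The new cassette's processing is acceptable if its junction is correct and its yield meets your needs. Evidence on these mobility shifts is thin and gives no typical size, so sequence any later design that shifts too.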